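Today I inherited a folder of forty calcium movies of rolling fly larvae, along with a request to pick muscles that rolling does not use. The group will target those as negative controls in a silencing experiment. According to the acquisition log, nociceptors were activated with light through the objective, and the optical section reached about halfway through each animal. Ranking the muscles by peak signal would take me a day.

Before ranking, I need to know which phase I am seeing. Larvae roll toward nociceptive stimulation, so around 80% of these movies should show muscles contracting into the bend. That estimate is thinly supported, so I will count. A muscle that works on the emerging side, as transverse muscles may, could become a false control.

I will rank contracting and relaxing views separately and shortlist only muscles undetected in both. If relaxing views are scarce, I will request downstream Goro command neuron activation, which offers both, or six extra rolls per missing view.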